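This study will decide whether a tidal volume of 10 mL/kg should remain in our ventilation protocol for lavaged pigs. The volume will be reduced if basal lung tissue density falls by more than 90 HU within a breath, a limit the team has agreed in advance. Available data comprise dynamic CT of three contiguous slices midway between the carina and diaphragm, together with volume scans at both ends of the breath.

We will apply the limit to motion-corrected values. Porcine lung here grows denser towards the hila by some 3 HU/mm, so inspiration moves denser tissue into the plane and an uncorrected fall could wrongly pass. From each inspiration-minus-expiration change we will subtract g × d, taking g as the cranial slope of inspiratory density across the slices, without large vessels or bronchi, and d as caudal displacement from deformable registration. Because findings elsewhere conflict and the correction is unvalidated, we will verify it against tracked tissue in the volume scans.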